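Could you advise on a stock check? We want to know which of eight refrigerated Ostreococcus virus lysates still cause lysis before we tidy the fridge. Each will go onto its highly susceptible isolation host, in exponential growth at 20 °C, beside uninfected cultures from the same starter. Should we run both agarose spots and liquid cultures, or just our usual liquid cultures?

You needn't fear mistaking a spontaneous crash for lysis, as the uninfected cultures would reveal it.

Scoring yes or no from one assay does raise a question, because a negative can belong to the method. In host range work, less susceptible Ostreococcus strains may look untouched in liquid yet clear in agarose, and occasionally the reverse, so those surveys need both. But that unexplained disagreement concerns harder hosts. You are using only the highly susceptible isolation host, on which the formats agree, and drawing no conclusion about other strains.

Use your usual liquid cultures. Start at about 10^6 cells and 10^7 particles per ml, and follow chlorophyll fluorescence relative to the controls for up to fifteen days. Record each stock that collapses its culture as still lytic.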